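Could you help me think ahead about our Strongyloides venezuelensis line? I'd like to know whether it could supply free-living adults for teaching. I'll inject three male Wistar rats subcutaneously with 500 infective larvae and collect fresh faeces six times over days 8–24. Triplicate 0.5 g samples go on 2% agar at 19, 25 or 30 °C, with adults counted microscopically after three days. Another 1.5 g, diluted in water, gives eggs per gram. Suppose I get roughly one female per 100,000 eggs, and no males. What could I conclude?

The main question is whether adults could be forming in useful numbers but dying or going unseen. Free-living adults are roughly a millimetre long and stouter than infective larvae, and fresh faeces on moist agar is a gentle, suitable culture. Some could stay buried in the sample, but even missing nine in ten would raise the true yield only to one per 10,000 eggs. Concealing a useful yield of 1% would require losing 99.9% of adults. That is implausible if the same plates produce plenty of infective larvae, which would show that the eggs hatched and developed.

A count at three days could also miss slow developers at 19 °C. However, three days should suffice at 25 and 30 °C, and six collections cover both early and later infection, when host immunity might shift the developmental route. Timing is therefore unlikely to explain such scarcity.

The reasonable conclusion is that this line develops almost entirely by the direct route under these conditions, as is typical of laboratory S. venezuelensis, and is not a practical source of free-living adults. Twenty females would require roughly two million eggs, with no expectation of males for a mating demonstration. The result would not prove that males can never occur. The line remains useful for teaching eggs, infective larvae and parasitic females, while an S. ratti line known to develop indirectly would be a better source of free-living adults.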